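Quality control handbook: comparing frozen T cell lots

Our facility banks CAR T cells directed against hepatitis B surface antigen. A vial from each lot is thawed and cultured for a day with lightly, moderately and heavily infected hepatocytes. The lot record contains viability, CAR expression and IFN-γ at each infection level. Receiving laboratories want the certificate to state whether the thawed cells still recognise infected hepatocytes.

IFN-γ accumulates whenever the CAR is triggered, wherever the antigen sits. Infected hepatocytes release virions and abundant subviral particles coated in surface antigen, so a rising curve could reflect released material alone.

1. Test purified particles without hepatocytes, because their effect must be established for each receptor. Incubate 50,000 T cells for 24 hours with a particle titration that includes zero. This is the decisive control.

2. Include irrelevant-CAR cells, non-transduced cells and an anti-CD3/CD28 positive control. A particle response unique to the antiviral CAR shows direct recognition.

3. Match the titration to culture supernatants by qPCR and surface antigen immunoassay, since qPCR misses subviral particles. Compare cytokine levels without subtracting them, because responses may not sum.

4. Stain intact hepatocytes for antigen and measure their lysis against control T cells. Falling viral DNA is insufficient, as cytokines can lower it without killing.

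5. Certify recognition only when step 4 supports it. If particles activate the lot or were not tested, label IFN-γ as a response to cells, particles or both.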